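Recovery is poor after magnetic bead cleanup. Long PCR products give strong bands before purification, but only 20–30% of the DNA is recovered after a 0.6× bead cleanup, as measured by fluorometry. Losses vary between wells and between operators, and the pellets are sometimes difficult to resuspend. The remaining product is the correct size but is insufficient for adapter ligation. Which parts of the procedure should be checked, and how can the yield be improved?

The likeliest cause is overdried beads, given the stubborn pellets and operator variation. Long DNA elutes poorly from them. Check these steps in order:

- Dry for only 30 to 60 seconds after removing residual ethanol, and add buffer before the pellet cracks. Resuspend fully in 10 mM Tris, pH 8 to 8.5, and elute for 10 to 15 minutes at 37 °C.
- Check the bead ratio, since small errors matter at 0.6×. Measure the actual PCR volume, vortex room-temperature beads, pipette slowly, mix thoroughly and bind for 10 minutes.
- Wash twice on the magnet with fresh 80% ethanol, as weaker ethanol dissolves DNA. Let the liquid clear fully before aspirating, to avoid removing beads.

To locate the loss, clean one aliquot and keep every fraction. Run the first supernatant on a gel, and elute the beads a second time with warm buffer. Product in the supernatant means poor binding, while DNA in the second eluate means poor elution. Include starting material on the gel, since primer dimers can inflate the initial fluorometer reading.

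Expect roughly 70% recovery or better. If binding remains poor, try 0.8× or a fresh bead lot. Failing that, pool replicate PCRs and use a spin column rated for the product size.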